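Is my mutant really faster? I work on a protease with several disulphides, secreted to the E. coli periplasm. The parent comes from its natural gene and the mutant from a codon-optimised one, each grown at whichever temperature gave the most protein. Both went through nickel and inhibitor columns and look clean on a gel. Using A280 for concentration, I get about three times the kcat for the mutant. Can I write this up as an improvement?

**Best answer:** Remake the pair in one gene background, changing only the mutated codons, and express both at one temperature before claiming anything.

With enzymes that struggle to fold, codon usage and temperature can move apparent kcat severalfold without any amino acid change. Your inhibitor column does not rule this out. A molecule may bind the resin yet catalyse poorly, and A280 still counts it.

Try the parent at 30 °C and 37 °C, and keep the temperature giving higher specific activity, even if it yields less. Hold host, induction and purification constant too, and grow more culture if you run short. Make independent preparations and see whether the gap exceeds their spread. If you can titrate active sites, use kcat = Vmax/[active sites]. For an important claim, check that the ratio survives remaking both under a second shared condition.

The evidence for this effect is narrow, and misfolding is only the inferred cause, but your two parent batches will provide a first check. Meanwhile, call your constants apparent and say that mutation and expression conditions are confounded.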